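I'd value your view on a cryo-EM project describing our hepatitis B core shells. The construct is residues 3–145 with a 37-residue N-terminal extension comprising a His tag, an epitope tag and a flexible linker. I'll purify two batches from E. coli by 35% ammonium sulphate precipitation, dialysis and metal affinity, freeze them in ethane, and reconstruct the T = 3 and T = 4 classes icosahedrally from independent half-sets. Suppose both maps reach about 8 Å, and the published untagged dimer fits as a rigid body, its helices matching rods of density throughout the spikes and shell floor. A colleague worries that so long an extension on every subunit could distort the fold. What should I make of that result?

Let's follow one subunit. Inside E. coli, we fold, pair with a partner to make the four-helix spike, and assemble into a shell. Our N-terminus lies near the outside of the spike base, so a flexible extension has a route into solvent. Ammonium sulphate then crowds our shell against others, dialysis releases us, and nickel holds us by our tags. These are mild experiences for a capsid, and the brief blotting and vitrification should leave us much as we were.

Could the extension have bent us out of shape? It would have to shift or unravel helices, and at 8 Å those appear as separate rods. Substantial distortion would leave rods displaced or missing when the untagged dimer is fitted rigidly. Instead we match throughout the spike and floor, in two different lattices. Small loop or side-chain changes could hide, but they would not amount to a different fold.

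Could we look normal because a protease clipped our linker during the waits? Metal affinity needs only a few tags per shell, so it cannot exclude that. However, most subunits would have to be clipped to dominate the map, which is unlikely with prompt, cold handling and would be obvious as a roughly 4 kDa shift on the purification gel. Weak tag density alone would simply suggest flexibility.

We should therefore conclude that the extension leaves the core fold and dimer packing essentially intact in the assembled T = 3 and T = 4 shells, at 8 Å resolution. The fit directly answers your colleague's worry.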